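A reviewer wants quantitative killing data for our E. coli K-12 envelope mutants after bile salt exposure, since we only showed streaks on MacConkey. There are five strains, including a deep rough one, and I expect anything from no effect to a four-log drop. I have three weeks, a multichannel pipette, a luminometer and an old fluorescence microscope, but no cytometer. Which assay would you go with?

I'd use colony counts by spot plating, which comfortably span four logs. Luminescent ATP assays and live/dead stains can mislead when envelope permeability differs between strains.

1. Grow cultures to OD600 0.4 and adjust to about 10^8 cells/ml.
2. Pilot 0, 0.1, 0.5, 2 and 5% bile salts for an hour at 37 °C with the parent and deep rough strain, then choose two doses.
3. Make tenfold dilutions in PBS with the multichannel, changing tips each step.
4. Spot 10 µl in triplicate on dried, plain LB agar, and count spots with 3 to 30 colonies.
5. Report log survival against untreated controls from three independent cultures, stating the detection limit.

For the deep rough strain, wash low dilutions before plating, since bile carryover can inhibit growth. Dilution itself might kill fragile cells, and normalising won't cancel losses that bile worsens. In the pilot, hold treated and untreated cells in PBS or LB for 20 minutes, and switch to LB if PBS lowers counts.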